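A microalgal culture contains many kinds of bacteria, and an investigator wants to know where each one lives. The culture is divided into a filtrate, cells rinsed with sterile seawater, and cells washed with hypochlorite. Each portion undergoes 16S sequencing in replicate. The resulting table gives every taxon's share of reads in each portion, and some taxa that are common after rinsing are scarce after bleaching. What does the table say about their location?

Start with what enters the extraction tube. For one taxon, let I be its 16S copies inside the algae and A its copies attached outside. Let B be the copies from everything else. Ignoring amplification bias, its share in rinsed cells is

R = (I + A) ÷ (I + A + B).

Suppose bleach destroys all its attached copies, spares a fraction s of its internal copies, and leaves C copies from other sources. Its share becomes

H = sI ÷ (sI + C).

The proportion inside is I ÷ (I + A). The ratio H ÷ R does not give this, because s is unknown and the read shares have different denominators.

H can be small for three reasons. I may be zero, as for a true surface dweller. A may greatly exceed I, as for an internally replicating bacterium with an abundant extracellular stage. Or s may be small because bleach damages internal DNA. Thus a real endosymbiont can drop from about a third of reads to below 5%. Replication cannot separate these cases, since each recurs in every tube. The evidence for such drops is narrow and internal damage is unproven, so no value of s can be assumed.

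The procedure follows from these unknowns.

1. Compare rinsed cells with filtrate to establish association. For a taxon enriched with the cells, report R and H and write "closely associated, location unresolved."
2. Place its sequence phylogenetically, since an obligately intracellular lineage favors internal replication. Check for alternative hosts by 18S sequencing.
3. Test whether I exceeds zero by taxon-specific fluorescence in situ hybridization with an antisense control. Inspect orthogonal confocal views, and confirm by electron microscopy where possible.
4. Examine many cells across the growth curve, because carriers may be a minority and abundance changes with culture age.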